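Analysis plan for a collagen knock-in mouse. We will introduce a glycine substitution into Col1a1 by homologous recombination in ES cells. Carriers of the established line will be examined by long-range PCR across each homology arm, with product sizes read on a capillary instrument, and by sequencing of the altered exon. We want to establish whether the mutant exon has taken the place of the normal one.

Junction products describe only nearby DNA, and any heterozygote supplies normal sequence. Both checks can therefore pass when a large tandem duplication keeps a normal copy on the targeted chromosome.

We will also count the exon in the final line by digital PCR, detecting both versions, against a reference on another autosome. Copy number is 2 × (carrier target/reference) ÷ (wild-type target/reference). If heterozygotes have two copies, we will report replacement. If they have three, confirmed on fresh DNA, we will rederive the line from another clone.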